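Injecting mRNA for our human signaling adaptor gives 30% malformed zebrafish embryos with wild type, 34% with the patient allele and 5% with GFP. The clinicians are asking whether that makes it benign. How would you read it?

No, I'd call it uninformative. Wild type alone causes malformations well above GFP, so the assay is mostly reporting the effect of excess adaptor, which can disrupt signaling just by soaking up partners. A pathogenic allele could do that equally well, and 30% versus 34% is within ordinary clutch variation. At most, it suggests the variant retains some activity.

Next I'd titrate both mRNAs, say 10, 25, 50, 100 and 200 pg, with about 50 embryos per dose in each of three clutches. Score specific phenotypes blind, confirm comparable protein levels, and include known pathogenic and benign variants if available. Defects at doses where wild type is tolerated would suggest a gain of function or dominant negative effect, and a direct pathway readout would help separate them.

If you suspect loss of function, rescue is the better test. Use a mutant or CRISPR knockout of the fish gene and ask whether the patient allele rescues as well as a tolerated dose of wild type. If no such dose works, compare signaling in knockout cells.

For now, tell the clinicians that this experiment shouldn't count as evidence in either direction, and that classification should rest on the genetic and clinical findings.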